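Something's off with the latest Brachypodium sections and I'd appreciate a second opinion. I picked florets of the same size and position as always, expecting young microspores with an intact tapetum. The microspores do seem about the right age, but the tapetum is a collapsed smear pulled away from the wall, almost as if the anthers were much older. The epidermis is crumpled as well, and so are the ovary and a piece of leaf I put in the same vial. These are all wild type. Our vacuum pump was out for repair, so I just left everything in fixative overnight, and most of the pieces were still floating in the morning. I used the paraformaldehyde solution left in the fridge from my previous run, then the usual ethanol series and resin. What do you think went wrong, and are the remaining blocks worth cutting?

This looks like poor fixation and infiltration. Tapetal degeneration wouldn't crumple the ovary and leaf, and floating overnight means trapped air kept the fixative out, leaving the tissue to shrink during dehydration and embedding. Old paraformaldehyde may have contributed.

Next time, make fresh 4% paraformaldehyde in buffer with about 0.05% Triton X-100, adding 1 to 2.5% glutaraldehyde if you only need morphology. Open the florets or snip their tips. Without a pump, put them in a syringe with fixative, expel the air, cap it and gently pull and release the plunger until they sink. Then replace the fixative and leave overnight at 4°C.

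Include leaf again as a check, and put a few degassed pieces in the old fixative if you want to know whether it mattered. If freshly fixed, sunken tissue still crumples, use smaller ethanol steps and slower resin infiltration.

The remaining blocks aren't reliable for judging the tapetum. Cut one or two, ideally from pieces that sank, and check with toluidine blue, continuing only if the epidermis is plump and the wall layers are attached. Otherwise keep them for rough microspore staging, and collect again while your plants still have florets at the right stage.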